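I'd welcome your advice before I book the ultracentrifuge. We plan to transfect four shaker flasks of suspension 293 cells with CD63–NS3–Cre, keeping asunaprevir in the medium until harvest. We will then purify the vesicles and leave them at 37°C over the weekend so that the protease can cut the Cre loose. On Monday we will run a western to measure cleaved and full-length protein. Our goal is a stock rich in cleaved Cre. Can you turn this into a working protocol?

What catches my eye is that all your cleavage is scheduled for after purification, when this cassette stalls. Vesicles produced under asunaprevir hold almost entirely intact fusion, and a weekend at 37°C will free no appreciable extra Cre. Washing harder is not an established fix, since even vesicles that never met the drug stall. The cause is unknown.

Here is what I would do.

1. Transfect all four flasks in serum-free medium without asunaprevir. This change matters most.
2. Set up one small culture with 3 µM asunaprevir as a fusion marker, and another expressing unanchored Cre.
3. Harvest at 48 hours and purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
4. Blot cells and vesicles. Expect your main vesicles to yield cleaved Cre near 38 kDa and some fusion near 100 kDa. Unanchored Cre should appear only in cells.

If you need more cleaved Cre, replace NS3 with the C1A/S155D DnaB mini-intein, which also gains nothing from warming. For this run, drop both the drug and the weekend incubation, and store the stock at −80°C.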